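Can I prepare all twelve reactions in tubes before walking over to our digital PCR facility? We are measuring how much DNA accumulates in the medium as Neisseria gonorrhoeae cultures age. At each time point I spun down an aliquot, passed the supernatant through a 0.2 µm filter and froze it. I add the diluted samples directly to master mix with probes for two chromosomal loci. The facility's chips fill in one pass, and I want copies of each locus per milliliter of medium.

**Best answer:** Yes, premix them as you normally would.

Order of addition becomes important when the aim is to count intact gonococci. Master mix can break those cells open in the tube, spreading their DNA over several wells. For that job, you would put cells into the wells in medium, follow with reagents and finish with oil.

Your samples have been spun and filtered, however. The cells are gone, and the DNA you want is already free. Separate additions would protect nothing, so the facility's chips suit your purpose.

Combine each sample thoroughly with the reagents at a final 1x, keep the tubes cool on the walk, then load and cycle. Include a medium-only blank, and run two dilutions of a sample to check that spent medium is not inhibiting amplification.

For each locus, take the negative natural logarithm of the fraction of negative wells. Divide by the volume of one well in milliliters and multiply by every dilution made. Count both single-positive and double-positive wells toward the loci they contain.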